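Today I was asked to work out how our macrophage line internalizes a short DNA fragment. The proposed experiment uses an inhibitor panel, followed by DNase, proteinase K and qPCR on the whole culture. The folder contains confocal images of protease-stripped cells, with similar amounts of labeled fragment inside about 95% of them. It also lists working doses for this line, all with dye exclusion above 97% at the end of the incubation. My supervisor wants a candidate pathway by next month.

Can I read the bulk ratios at face value? I know that this fails when only a rare subset takes up DNA. A drug then has few cells to inhibit and a whole culture to injure, so DNA entering through damaged membranes can overwhelm the real signal despite surface digestion.

The rough model is R ≈ r + kd/f. R is the treated-to-control ratio, r the share of true uptake left, d the newly leaky fraction, f the competent fraction, and k the load of a leaky cell relative to a competent one.

Here, however, nearly every cell takes up the fragment, so f is 0.95. Even if I blame the drugs for every dye-positive cell, d is at most about 0.03. At comparable loads, that adds around 0.03 to the ratio, which could not disguise a halving. The model is only approximate, but there is no large pool of otherwise empty cells to swamp my measurement. The usual experiment is appropriate.

1. I will seed equal numbers of cells and pretreat them at the listed doses, with matched vehicle controls and at least two drugs per pathway.
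2. I will add the same amount of fragment for the same time, including a no-DNA blank and a cold control for residual surface binding.
3. I will record viability as usual, wash, and digest with DNase followed by proteinase K.
4. I will extract DNA, quantify the fragment against a genomic reference, and divide each treated value by its vehicle value.
5. I will repeat the experiment on independent cultures.

A reproducible decrease can be read as reduced uptake. Since these drugs are imperfectly specific, I will name a candidate route only where independent inhibitors agree. I can seed the plates tomorrow.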